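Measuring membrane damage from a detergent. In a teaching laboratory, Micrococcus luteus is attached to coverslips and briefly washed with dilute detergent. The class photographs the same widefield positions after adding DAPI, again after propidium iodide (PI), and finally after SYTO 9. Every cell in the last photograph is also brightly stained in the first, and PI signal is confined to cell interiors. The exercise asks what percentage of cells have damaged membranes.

Calculate 100 × red/(red + green) in the ordinary way.

This figure becomes merely a floor on damage, with green a ceiling on survival, when apparently emptied cells are present and extracellular PI is slight. Their edges hold SYTO 9 despite PI, creating rings that pass for live cells until viewed at higher resolution. Such cells would be missing from the DAPI photograph. Here every cell appeared in it, so no correction is needed. Reports of rings are mixed, so repeat that comparison when you try another organism or agent.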